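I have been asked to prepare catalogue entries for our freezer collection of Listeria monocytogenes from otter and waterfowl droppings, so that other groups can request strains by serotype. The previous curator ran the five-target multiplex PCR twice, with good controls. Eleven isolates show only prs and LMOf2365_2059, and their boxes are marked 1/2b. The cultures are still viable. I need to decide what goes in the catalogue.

These isolates came from animals living around surface water, and their labels rest entirely on the two-band pattern. That worries me, because water harbours two other groups with those bands. One is the 4b clone ST782, which lacks LMOf2365_1900. The other consists of 1/2a strains that have shed lmo0737 and picked up LMOf2365_2059.

My first thought was to run each target singly, but what would that tell me? If the gene really is absent, I will just get the same answer a third time. I need either the antigens or the ancestry.

Since I have live cultures, I will send all eleven for serology and request both complete panels. O antisera will distinguish 4b from 1/2b, but I need H antisera to tell 1/2a from 1/2b. Core-genome clustering with serotyped references would also do.

I will keep separate columns for bands, serotype and supporting method, leaving the serotype unconfirmed for now. Nobody knows how common these exceptions are in nature, so I will calculate our own rate as isolates reassigned divided by isolates checked.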